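Loose carotenoid pigment can cling to a photosynthetic complex through several rounds of purification. If mutant and normal preparations retain unequal amounts, subtracting their spectra suggests a change in the built-in pigments. A further gentle separation shows which differences persist.

Microscopists meet a similar difficulty with caveolae, small membrane pits that often adjoin pits coated with clathrin. A protein on a clathrin rim can overlap a caveola in the image and be assigned to it. In both cases, the method merges a structure with what lies next to it.

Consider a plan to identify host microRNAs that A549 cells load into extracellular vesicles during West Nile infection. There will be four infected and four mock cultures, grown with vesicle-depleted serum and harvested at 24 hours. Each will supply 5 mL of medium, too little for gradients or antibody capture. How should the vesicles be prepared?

The available methods collect particles in bulk, and anything collected along with the target inflates its apparent contents. Both precipitation and ultracentrifugation bring down virions. Like the clathrin pit, these are separate structures with contents of their own. Like the loose pigment, they are unequally shared between samples, so subtracting the mock won't cancel them. Any host RNA they bring would look like infection-induced loading.

Further fractionation is unaffordable here, but flavivirus virions are less heat-stable than vesicles. Clarify at 5,000 × g for an hour at 4°C. Add RNase A to 1 U/mL, without detergent, and then incubate at 56°C for an hour. Both are needed, because intact virions exclude the enzyme and heat alone leaves trace viral RNA. Remove denatured protein at 3,000 × g for 15 minutes, precipitate the supernatant with ExoQuick-TC, and lyse the pellet in strong denaturant. Treat all eight cultures alike, after a pilot confirming intact vesicles and negative RT-PCR and plaque assays.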